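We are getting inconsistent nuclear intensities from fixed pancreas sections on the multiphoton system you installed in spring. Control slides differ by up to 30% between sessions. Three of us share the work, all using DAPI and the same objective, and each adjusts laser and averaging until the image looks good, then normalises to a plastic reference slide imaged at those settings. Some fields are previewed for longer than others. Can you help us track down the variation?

The likeliest cause is that the slides receive different exposures, which the plastic reference cannot fully correct. It tracks excitation and detection, but does not bleach like DAPI, so fading from previews, higher power and extra averaging stays in your results. I would check these in order:

1. Standardise the exposure. Agree one preset for wavelength, power measured at the objective, gain, offset, zoom, dwell and averaging. Navigate on neighbouring tissue at low power and capture each measured field on first exposure. Reused control fields accumulate bleaching, so choose fresh ones.
2. Check the reference measurement. Plastic is often bright enough to saturate the detector, and its signal depends on focal depth. Image at a fixed depth below the surface and subtract the dark background. Raising power by 40% should roughly double the signal. If it doesn't, use a dimmer reference.
3. Control the preparation. Staining batch, section thickness, mountant and slide age all affect brightness. Stain comparison groups together, store them cold and dark, and measure the same cell type at the same depth, since acinar and islet nuclei can differ.
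4. Look for instrument drift. Allow 30 to 60 minutes of warm-up, clean the objective, fix the correction collar setting, and log power and reference intensity. A 10% power change gives about 20% in signal.

To separate these in one session, have each person image several fresh fields on one control slide in their usual way, then with the shared preset. If the differences collapse, you have the cause. Also repeat one person's full preview and capture routine on a single field to measure the fading directly.

Then repeat the preset on another day. If only the tissue changes, suspect the slide. If the plastic also changes at the same measured power, send us those images and readings, as pulse width, alignment or the detector may need attention. Treat existing intensity comparisons cautiously, because unrecorded preview bleaching cannot be reliably corrected.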